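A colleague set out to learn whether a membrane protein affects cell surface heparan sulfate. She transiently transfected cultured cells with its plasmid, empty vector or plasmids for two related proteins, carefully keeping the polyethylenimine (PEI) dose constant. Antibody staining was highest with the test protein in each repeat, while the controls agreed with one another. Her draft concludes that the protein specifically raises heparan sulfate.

The controls may agree because they have all lost the same amount. PEI binds heparan sulfate proteoglycans and encourages their removal from the surface. A protein that resists this removal would produce her result with no effect on resting cells, and adding further related proteins would not reveal it.

Before keeping that conclusion, she should repeat the panel with Lipofectamine and PEI side by side, add untreated cells, and collect all samples together without trypsin. The first check is whether empty vector delivered by lipid stains like untreated cells. If it does not, she needs another route, such as electroporation. She should also confirm comparable surface expression with a probe that does not bind heparan sulfate.

She can then divide test by empty-vector fluorescence within each reagent, using background-subtracted medians. Her claim is supported if both reagents give an increase that also surpasses untreated cells. Recovery toward the untreated level with PEI alone suggests protection, and the draft should call it PEI-dependent. Such protection is sparsely documented, so the repeat could go either way.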